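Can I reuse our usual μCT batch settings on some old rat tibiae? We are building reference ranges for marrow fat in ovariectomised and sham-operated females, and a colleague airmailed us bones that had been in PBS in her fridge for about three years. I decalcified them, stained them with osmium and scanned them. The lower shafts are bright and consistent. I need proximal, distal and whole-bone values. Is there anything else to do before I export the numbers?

A bone that has lost marrow gives the same low reading as a bone that never had much fat. The proximal shaft can tear open and empty partly while the distal contents stay in place, so your bright lower shafts do not clear these specimens. Including torn bones would drag down your proximal and whole-bone ranges and could hide the ovariectomy effect. Percentages suffer too, because the empty cavity stays in the denominator.

The evidence is limited and comes from mice, with neither storage nor flying proven responsible. Here is how to check your rats.

First, note each bone's time in storage, journey and staining batch. Have someone code the files, then window the images to show the dim cortex and go through all the slices. Look hardest at the proximal shaft for an opening with marrow missing or spilling out. Do not count fine vascular channels or low signal alone. Assign intact or ruptured status now, before interpolated outlines cover any holes.

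Next, outline the cavity from growth plate to tibia-fibula junction, and separately below the junction. Use a single osmium threshold. Multiply positive voxels by voxel volume for fat volume, then divide by marrow volume and multiply by 100 for percentage.

After decoding, tabulate ruptures by surgery and handling. Your animals are all female, so compare ruptured with intact bones within each surgical group. Leakage should lower proximal and total values while leaving distal values similar.

Most importantly, build the proximal and total ranges from intact bones only. There is no established factor for rescuing the others. Their undamaged distal regions can contribute if your comparison agrees. List sample sizes per region and show the damaged bones apart. If a whole group is ruptured, its proximal and total figures are merely lower bounds, and a non-significant difference settles nothing.

If unfixed opposite tibiae were frozen, Adipoq and Fabp4 qPCR provides a rough cross-check. Next time, ask for prompt processing and scanning before dispatch.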